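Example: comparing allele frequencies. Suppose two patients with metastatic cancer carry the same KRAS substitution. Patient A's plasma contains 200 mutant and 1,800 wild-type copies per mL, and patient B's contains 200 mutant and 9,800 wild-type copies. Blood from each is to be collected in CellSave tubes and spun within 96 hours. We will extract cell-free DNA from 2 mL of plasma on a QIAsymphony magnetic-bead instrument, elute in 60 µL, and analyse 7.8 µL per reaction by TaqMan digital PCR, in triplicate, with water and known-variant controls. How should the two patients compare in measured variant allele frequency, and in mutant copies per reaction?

I'll follow a mutant KRAS fragment from the draw. It sits in plasma, largely protected on a nucleosome, for up to four days beside leukocytes full of wild-type DNA. If those cells burst, its allele frequency falls: another 2,000 wild-type copies per mL would halve A's value. But CellSave stabilizes the cells over this interval, so I expect little dilution.

Next the fragment is stripped of protein, bound to beads, washed and eluted. Could it be lost more readily than its wild-type counterpart? The beads cannot recognize a single substitution. Tumour fragments tend to be somewhat shorter, but both populations are mostly near nucleosomal length and bind similarly with cell-free DNA chemistry. Erasing the difference between these patients would take a fivefold bias specific to one of them, which is implausible. Ordinary losses reduce both alleles together.

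Finally, the fragment has a 7.8 in 60 chance, or 13%, of entering a given reaction. Each patient supplies 400 mutant copies, giving 52 per reaction at full recovery, alongside 468 wild-type copies for A and 2,548 for B. Neither load should saturate digital PCR, and even half recovery leaves about 26 mutant copies, comfortably detectable.

I therefore expect about 10% variant allele frequency for A and 2% for B, with essentially equal mutant copies per reaction: nominally 52, or roughly 30 to 45 after realistic losses, with sampling scatter of six or seven copies. The fivefold frequency difference comes from B's larger wild-type background.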